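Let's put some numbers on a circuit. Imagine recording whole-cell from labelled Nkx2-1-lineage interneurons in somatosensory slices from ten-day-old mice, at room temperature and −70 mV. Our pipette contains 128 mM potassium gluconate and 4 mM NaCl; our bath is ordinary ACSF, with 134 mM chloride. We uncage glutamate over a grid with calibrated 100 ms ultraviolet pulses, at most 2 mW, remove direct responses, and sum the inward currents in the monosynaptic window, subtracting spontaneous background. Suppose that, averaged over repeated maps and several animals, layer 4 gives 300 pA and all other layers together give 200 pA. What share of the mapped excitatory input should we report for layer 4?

From the recorded interneuron's perspective, uncaging brings both glutamate and GABA from stimulated neighbours. At ten days old, it might start with enough internal chloride for GABA to produce inward currents that would be counted as excitation. Within minutes of break-in, however, the pipette largely sets its chloride. With 4 mM inside and 134 mM outside, the reversal potential is roughly −89 mV, so GABA-A currents at −70 mV are outward. Even an uncorrected junction potential of roughly 15 mV would leave them small and near reversal. Substantial contamination would require chloride to stay several times above the pipette level, which is unlikely after equilibration.

The cell then experiences continued dialysis and repeated flashes, which could weaken its responses. To change the share, though, rundown or light damage would have to affect layer 4 inputs disproportionately. Calibrated, low-power pulses spread across a grid make that unlikely, and a uniform decline cancels in the ratio. Glutamate acting directly on its dendrites is already handled by removing direct responses.

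The inward currents can therefore be read as excitatory synaptic input. Layer 4 supplies 300/(300 + 200), or 60% of the mapped excitatory input, measured as summed current under these slice conditions.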